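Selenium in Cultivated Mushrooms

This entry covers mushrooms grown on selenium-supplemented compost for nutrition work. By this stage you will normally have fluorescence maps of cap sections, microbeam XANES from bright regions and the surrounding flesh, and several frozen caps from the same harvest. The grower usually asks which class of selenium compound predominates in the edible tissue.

1. Collect bulk XANES from matched caps, keeping them frozen to limit chemical change. This step matters most, because it includes selenium too dilute for the microbeam.

2. Compare the bright regions with the bulk, using shared standards and calibration. Agreement with surrounding flesh is no substitute, since flesh that gives clean spectra may be moderately enriched. Both can differ from the cap's predominant form.

3. Rank each point on the thickness-corrected intensity histogram, because a place can look dark beside a hotspot and still be well above typical loading.

4. Sum the background-subtracted counts of all pixels in the intensity range you sampled, and divide by the total for a representative map. This estimates how much of the selenium your points represent. If the share is small, widen the beam or count longer on faint flesh.

5. Fit the bulk as a mixture of your point spectra. A poor match flags an unsampled pool or a handling artifact.

6. Answer the grower from the bulk fit. Without one, report local results and leave the overall composition open.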